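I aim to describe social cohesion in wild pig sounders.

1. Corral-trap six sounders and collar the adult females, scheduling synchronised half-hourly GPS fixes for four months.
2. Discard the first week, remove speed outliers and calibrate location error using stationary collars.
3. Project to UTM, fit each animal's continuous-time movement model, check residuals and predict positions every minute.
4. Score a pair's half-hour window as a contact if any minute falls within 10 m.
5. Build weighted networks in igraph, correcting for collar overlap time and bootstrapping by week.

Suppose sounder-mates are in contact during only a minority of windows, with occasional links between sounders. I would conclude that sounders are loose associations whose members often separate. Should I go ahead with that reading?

Consider what this pipeline would report for a sounder that never split up. A contact means that two predicted positions fall within 10 m, which depends on animal spacing, GPS error and interpolation. Sows foraging together can be tens of metres apart. Collar error under cover might be roughly 5 to 20 m, so even animals lying side by side can appear to miss the threshold. Calibration helps the model allow for that error, but cannot recover the true positions.

The minute-by-minute predictions add no observations. Between fixes, a pig can wander hundreds of metres, while each separately fitted model draws a smooth path that knows nothing about its companions. Brief, close encounters will largely vanish, even when the residuals look good. Synchronised fixes and the generous any-minute rule help, but two sows recorded 25 m apart at successive fixes may score nothing despite travelling together throughout. A cohesive sounder could therefore produce contacts in only a minority of windows.

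The links between sounders are also ambiguous, since predicted paths can cross when the animals never met, and real encounters at food or water need not imply shared membership. Trapping disturbance and unequal collar life worry me less, because you discard the first week and correct for overlap. Bootstrapping, however, would simply reproduce the detection bias in every resample.

I would not adopt the loose-association reading, and I am confident that it risks mistaking missed contacts for separation, although your sounders may truly split. Instead, base cohesion on pairwise distances at the observed simultaneous fixes, defining separation as a distance well beyond location error and normal group spread, roughly 100 m or more, sustained over consecutive fixes. Frequent, prolonged separations followed by reunions would support your conclusion for adult females, whereas pairs staying within tens of metres as they cross their range would indicate cohesion.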